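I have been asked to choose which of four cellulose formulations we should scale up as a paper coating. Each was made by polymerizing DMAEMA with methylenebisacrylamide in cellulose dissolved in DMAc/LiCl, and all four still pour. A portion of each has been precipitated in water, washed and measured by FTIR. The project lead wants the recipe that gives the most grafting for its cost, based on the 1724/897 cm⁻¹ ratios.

Before costing anything, I need new ratios. Crosslinked PDMAEMA microgel gets locked into precipitating cellulose and can inflate them tenfold or more, so I might select the best particle maker. At roughly 30 µm, the particles are removable before water goes in. I will dilute each remaining liquid fivefold with DMAc/LiCl, spin at 1,450 × g for ten minutes, and filter the supernatant through a 10–16 µm sinter. Then I will precipitate, wash, dry and remeasure. The bias varies between recipes, so I cannot simply rescale the old numbers.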